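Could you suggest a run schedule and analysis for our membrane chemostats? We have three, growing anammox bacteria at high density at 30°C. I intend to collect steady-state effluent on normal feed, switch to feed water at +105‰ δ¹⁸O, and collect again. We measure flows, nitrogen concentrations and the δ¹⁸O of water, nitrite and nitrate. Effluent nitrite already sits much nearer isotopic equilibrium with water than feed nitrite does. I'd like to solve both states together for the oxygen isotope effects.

Add two intermediate feeds, and solve the states separately first. Your nitrite appears to exchange oxygen rapidly. In continuous flow, just as in bottles, labelling magnifies errors in modelled exchange, and solving two extremes together would bury them in the isotope effects.

Take each reactor through normal, +25, +55 and +105‰ water in differing orders, keeping biomass and loading steady. One steady state cannot determine every parameter, so follow a small nitrite pulse at each level.

Include inflow and outflow in the balances. Represent exchange as k(δwater + 12‰ − δnitrite), with k the measured abiotic rate plus a fitted biological rate. Represent new nitrate as ⅔δnitrite + ⅓δwater − E, where E combines fractionation during oxidation and water incorporation. Leave the effects' signs free and check that the data update your priors.

The decisive step is plotting each run's estimates, E included, against measured water δ¹⁸O. Merge runs only if these plots are level. If they slope, try a series of common fixed k values and quote whatever drift persists as model uncertainty. Provisionally prefer normal-feed estimates, letting the heaviest runs mainly constrain exchange.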